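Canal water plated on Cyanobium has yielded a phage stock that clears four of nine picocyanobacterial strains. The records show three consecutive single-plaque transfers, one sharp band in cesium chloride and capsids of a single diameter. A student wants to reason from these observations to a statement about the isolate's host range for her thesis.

Start with how each observation is produced. Suppose the stock holds phages A and B, which lyse the sets of strains H(A) and H(B). Barring interference, the assay returns H(stock) = H(A) ∪ H(B), which may be larger than either set.

Could B have gone unnoticed? Equal densities give one band, and equal shapes give one morphotype. If a mixture survives each plaque transfer with probability p, it survives three with probability p³. That is tiny when particles land independently on a sparse plate, but independence is an assumption. Some pairs do recur in single plaques, and the evidence is too limited to supply a typical p or a cause. All her observations thus fit either one phage or two, and she has measured only H(stock).

The two explanations differ in their DNA, so she must sequence nuclease-treated particles from the assayed stock. Mapping to one reference or keeping one contig could discard B, so she must assemble all clean reads de novo and inspect every viral contig. If one genome explains essentially all viral reads at high depth, H(stock) = H(A) within the detection limit.

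If two genomes assemble, she needs PCR specific to each on several fresh plaque lysates. Those with one marker are propagated, resequenced and tested for productive infection. If both markers always appear, she reports co-occurring phages.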